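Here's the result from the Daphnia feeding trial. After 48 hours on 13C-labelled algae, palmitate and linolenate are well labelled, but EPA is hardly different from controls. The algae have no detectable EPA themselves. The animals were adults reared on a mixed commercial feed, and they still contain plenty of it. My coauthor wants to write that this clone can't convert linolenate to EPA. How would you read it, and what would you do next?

I'd read it as little conversion detected under these conditions, which falls well short of showing that the clone can't do it. The adults carry a large unlabelled EPA store that would mask modest synthesis and may also suppress it. Daphnia generally convert linolenate inefficiently, so 48 hours is a weak test. To see how much could be hidden, use the smallest labelled fraction you could distinguish from controls, multiplied by EPA per animal, as an upper bound on labelled EPA.

First, revisit the existing runs for label in the intermediates 18:4 and 20:4 n-3, checking whether the algae supply them. Look for heavily labelled EPA too, since conversion of highly enriched linolenate would give a small cluster far above the normal mass. EPA's molecular ion is very weak by electron ionisation, so chemical ionisation or LC-MS is better for this.

Then rear animals on the unlabelled EPA-free algae for a generation or two to deplete maternal stores. Feed their neonates labelled algae, sampling at two, four and seven days, with at least three independent beakers. Clear their guts on unlabelled food before harvest, as some of your labelled linolenate may be undigested algae. Report labelled EPA per animal, and include a clone known to convert if you can get one. If EPA still stays at background, feeding 14C-linolenate and counting purified EPA is a more sensitive test, because 14C has negligible natural background.

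Labelled EPA would show that conversion occurs, although gut microbes could contribute. Its absence in depleted, growing animals would support very limited capacity. For now, I'd write that "incorporation into EPA was below detection after 48 hours in EPA-replete adults."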